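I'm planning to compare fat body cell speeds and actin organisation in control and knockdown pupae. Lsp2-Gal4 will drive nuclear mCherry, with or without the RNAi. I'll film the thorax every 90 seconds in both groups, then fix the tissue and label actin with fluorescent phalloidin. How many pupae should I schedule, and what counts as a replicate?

Unequal frame intervals often spoil speed comparisons, but yours match. You are also giving every group a probe for the structure that produces movement, and probes of that sort can shift even the control value. In these cells, Utrophin-GFP slows migration, and GMA-GFP alters it despite normal-looking actin and previous use. That makes LifeAct-GFP, with no significant effect, the choice for live actin imaging.

Such interference requires the probe to be on the actin while the cells are moving. Your phalloidin arrives after fixation, when the tracks are already recorded, so you need no extra genotypes for it.

Schedule about 20 pupae per genotype to start, filming for three hours from 16 hours after puparium formation. Keep nuclear tracks lasting at least 90 minutes, divide path length by duration, and average within each pupa, which is your replicate.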